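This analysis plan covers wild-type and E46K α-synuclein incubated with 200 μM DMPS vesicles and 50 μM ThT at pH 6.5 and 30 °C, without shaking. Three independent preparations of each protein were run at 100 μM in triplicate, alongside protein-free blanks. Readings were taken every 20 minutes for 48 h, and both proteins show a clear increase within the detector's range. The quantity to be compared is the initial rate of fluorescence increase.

Run length becomes a problem when variants on DMPS are ranked by their eventual signal or declared unable to aggregate. Slow variants can stall for 200–300 h before far overtaking wild type, so those questions require at least 400 h and structural sampling. Here the outcome is the initial rate, and both first rises are already recorded. Later transitions cannot alter those slopes, so the 48 h data will be analysed in the usual way.

1. The mean blank will be subtracted from each well at each time point. Readings taken while the plate was warming will be omitted using one cutoff for all wells.

2. Individual traces will be inspected with their labels hidden. Wells will be excluded only for documented technical faults, such as bubbles or a failed seal.

3. A straight line, F(t) = a + vt, will be fitted to the early, approximately linear part of each first rise. The same rule for selecting that window will apply to both proteins, and any delay before the rise will be reported separately.

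4. Residuals will be checked for curvature. Fits will be repeated with somewhat shorter and longer windows to show whether that choice affects the comparison.

5. The triplicate slopes will be averaged within each preparation. This gives three independent values per protein, since wells from one preparation are technical replicates.

6. The logarithms of these values will be compared using a Welch 95% confidence interval. Back-transforming will give the ratio of E46K to wild type, which will be displayed with all six preparation means.

Rates will be reported in fluorescence units per hour at a common gain. The conclusion will describe how quickly the ThT signal initially grows under these conditions. No additional incubation is needed to support it.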